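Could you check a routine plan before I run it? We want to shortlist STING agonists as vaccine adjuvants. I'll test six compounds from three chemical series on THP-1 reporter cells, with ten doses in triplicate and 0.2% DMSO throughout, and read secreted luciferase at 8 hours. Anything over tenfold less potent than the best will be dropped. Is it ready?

Nearly, but you are judging unlike candidates by one shared rule. Such a rule can suit some better than others, and so help to choose the winner. Neuroscientists meet this when comparing activity patterns in real and simulated neurons: sampling the busiest moments favours the recordings, while sampling at random favours simple simulations.

Your rule is the 8-hour stop. The three series may act at different speeds, and you could discard a good compound because its response is still developing.

The potency ratio between agonists can depend heavily on readout time. A slow one's EC50 can fall a hundredfold overnight while a fast one's barely moves. Run full curves at 8 and 24 hours, with dilutions extending a hundredfold lower. Also follow STING phosphorylation over the first several hours at each compound's EC80, noting when that EC80 was defined. If the curves shift alike, apply your cutoff. Otherwise, add time points and report each ratio with its hour before dropping anything.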